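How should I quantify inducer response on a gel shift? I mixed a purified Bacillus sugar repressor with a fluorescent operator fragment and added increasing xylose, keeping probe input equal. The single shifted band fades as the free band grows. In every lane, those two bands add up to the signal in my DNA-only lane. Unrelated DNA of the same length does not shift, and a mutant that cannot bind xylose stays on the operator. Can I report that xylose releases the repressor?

Yes, report release, and use free probe as your readout. Subtract background, divide each free band by the total signal in the DNA-only lane to get F, and plot the bound fraction, 1 − F, against xylose concentration.

That reading goes wrong when protein and DNA form aggregates that never enter the gel. A ligand that prevents aggregation then raises free probe even if affinity barely changes. The extra free DNA comes out of the wells or out of previously missing signal, while the discrete complex holds steady. Your mutant would not expose this, since preventing aggregation also requires ligand binding.

However, your two bands account for the whole input at every dose. There is no hidden pool to supply free probe, so the gain comes from the complex, which your unrelated DNA shows to be specific. You do not need extra solubility experiments.

To put a number on the effect, run replicate protein titrations with and without saturating xylose, keeping probe well below Kd. Report Kd with xylose divided by Kd without it, along with its uncertainty.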